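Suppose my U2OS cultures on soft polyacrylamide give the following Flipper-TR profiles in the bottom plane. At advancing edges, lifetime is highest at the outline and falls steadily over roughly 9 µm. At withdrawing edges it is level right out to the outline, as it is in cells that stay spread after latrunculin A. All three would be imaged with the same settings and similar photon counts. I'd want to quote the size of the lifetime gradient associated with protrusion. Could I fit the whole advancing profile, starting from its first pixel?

The withdrawing and arrested profiles are level all the way to the outline, and that settles it. On glass I'd expect a 1–2 µm rim of high lifetime, which U2OS cells show even while retracting and which micropatterned HeLa keep after actin arrest. When such a rim is present, the outermost pixels can't simply be credited to protrusion, and the fit has to begin further in.

Being on a gel wouldn't be enough by itself to dismiss that. However, a rim would reveal itself in exactly these two profiles, and both would be flat. Whatever causes it elsewhere, I would have none to remove, and cutting off 2 µm would only waste real signal.

I'll align the advancing profiles at the outline, average them within each cell, and fit lifetime against distance across the full decline. I'll report the slope in ns/µm with its spread between cells, and plot the two level profiles on the same axes. Since latrunculin removes the gradient, I can call it actin-dependent. I'll fit the raw data from the first pixel.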